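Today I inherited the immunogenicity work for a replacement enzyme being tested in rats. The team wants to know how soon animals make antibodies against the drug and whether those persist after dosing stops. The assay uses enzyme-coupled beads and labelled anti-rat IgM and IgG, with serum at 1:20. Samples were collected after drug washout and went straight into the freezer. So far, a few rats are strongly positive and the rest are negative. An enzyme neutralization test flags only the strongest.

Before calling the rest nonresponders, I need to know whether this assay can see a small response. Nothing in the sample handling would have destroyed complement, and it can get between bead-bound antibody and the secondary. In mouse serum that can cost half to nine-tenths of the signal. Strong responders would survive such a loss and weak ones would disappear. The neutralization test doesn't reassure me, because it may be less sensitive.

Could I just dilute more? That might work for high IgG, but the first traces of IgM would probably stay invisible. Heating should let me remove the obstacle without diluting the antibody away. Still, other labs report mixed outcomes, and these are rats with a new antigen, so I have to check.

First, I'll pick early, peak, late and predose sera and make two aliquots of each. One goes into a 56°C bath, undiluted, for a single 30 minutes. Then both go on the same plate in doubling dilutions from 1:20 to 1:160, with separate IgM and IgG wells and antigen-free beads.

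Next I'll take the ratio of heated to unheated median fluorescence. I'm looking for ratios well beyond the predose ones, or unheated curves that rise on dilution. Heated curves should fall steadily, and blank beads should stay quiet.

I can't carry over the existing cut point, since heat may push negatives upward. About 25 drug-naive sera will give me a mean plus three standard deviations for each combination of isotype, treatment and dilution.

To probe the cause, I'll spike heated, diluted serum with guinea pig complement, about 4 units per 240 µL. I expect a drop that reheating reverses for IgG, if not for IgM.

If heating sharpens the distinction between weak positives and negatives, every time point gets it, most likely at 1:20. If it doesn't, or it damages the antibodies, I'll drop it. Either way, I'll record negatives as not detected under the stated conditions.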